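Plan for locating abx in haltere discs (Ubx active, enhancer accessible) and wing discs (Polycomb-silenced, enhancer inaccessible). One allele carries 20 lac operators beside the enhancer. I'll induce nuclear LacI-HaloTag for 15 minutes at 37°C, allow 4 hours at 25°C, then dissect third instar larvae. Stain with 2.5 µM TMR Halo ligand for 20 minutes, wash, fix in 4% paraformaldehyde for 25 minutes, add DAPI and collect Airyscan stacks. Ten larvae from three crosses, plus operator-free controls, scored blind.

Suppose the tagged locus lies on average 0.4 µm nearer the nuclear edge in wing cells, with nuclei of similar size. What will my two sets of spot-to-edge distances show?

What I would actually see is TMR concentrated by a few tens of bound LacI molecules, above a background of free protein. Occupancy sets the spot's brightness, but the distance comes from its centre, so a dimmer spot still reports the same position.

Could Polycomb chromatin hide the array in wing cells? An inaccessible enhancer does not mean that proteins are physically excluded from the region. Nucleosomes transiently unwrap, LacI binds very tightly, and it has twenty sites and several hours to find them. To erase a 0.4 µm shift, I would have to lose a substantial share of wing spots, specifically the peripheral ones. Some dimming is plausible, but such strong selection seems unlikely. Conversely, abx lies in a Ubx intron, so passing polymerases could displace LacI in haltere cells. Free repressor can rebind between passages, so I would again expect usable spots. The fraction of nuclei with a spot in each tissue would reveal any serious loss.

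What would I see if there were no bound array? I would get diffuse nuclear fluorescence, perhaps with aggregates of protein or dye, and the operator-free discs show exactly that background. A single nuclear spot that depends on the operators is therefore convincing. Its position and the DAPI edge might be uncertain by roughly 0.1 µm laterally, and more axially, but with similarly sized nuclei processed alike, that mostly broadens both distributions.

I therefore expect two overlapping distributions, with the wing distances shorter on average by about 0.4 µm. Spot brightness may differ between the tissues, but the measurement should correctly place the tagged locus nearer the nuclear edge in wing cells.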